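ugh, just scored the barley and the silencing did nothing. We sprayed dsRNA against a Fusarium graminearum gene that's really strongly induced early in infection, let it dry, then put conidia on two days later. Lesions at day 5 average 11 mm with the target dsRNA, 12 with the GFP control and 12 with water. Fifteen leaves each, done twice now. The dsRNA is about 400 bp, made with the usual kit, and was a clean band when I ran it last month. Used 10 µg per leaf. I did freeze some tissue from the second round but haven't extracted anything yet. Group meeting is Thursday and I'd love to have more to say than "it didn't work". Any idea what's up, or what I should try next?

My best bet is that too little dsRNA reached the fungus, since uptake through intact barley leaves is poor and spray silencing of Fusarium has been inconsistent between labs. Next likeliest is that silencing worked but the gene is dispensable, as many strongly induced genes are, or that enough transcript survived. A brief early delay could also have vanished by day 5. Degraded dsRNA is less likely, but rerun an aliquot today.

The frozen tissue is your best chance of a result by Thursday. Run RT-qPCR on at least three samples per treatment, normalising to fungal genes such as EF1α and tubulin. Put the target primers outside the dsRNA region, because leftover spray can amplify and hide knockdown. Strong knockdown with unchanged lesions would suggest the gene isn't limiting. No knockdown points towards delivery, although day 5 tissue could have missed a transient effect, so check that the controls still express the target.

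Next time, compare your current method with dsRNA applied a few hours before inoculation, and with 10 µg added directly to the spore drop on a lightly wounded site. If the spray beads up, add about 0.02% Silwet L-77, controls included. Keep the GFP dsRNA and add the published CYP51 dsRNA targeting all three paralogues as a benchmark. Take RNA at 24, 48 and 72 hours, and measure lesions at days 3 and 5, with fungal DNA by qPCR as a second readout.

If only direct application works, delivery is your problem. If CYP51 works and yours gives no knockdown, try another region of the transcript. If neither works, I'd make a deletion, which is routine in this fungus and settles whether the gene matters. Check PHI-base first in case someone already has.

For Thursday, you can say that two experiments showed no convincing protection, that GFP dsRNA had no nonspecific effect, and that you're now separating failed silencing from a dispensable target.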